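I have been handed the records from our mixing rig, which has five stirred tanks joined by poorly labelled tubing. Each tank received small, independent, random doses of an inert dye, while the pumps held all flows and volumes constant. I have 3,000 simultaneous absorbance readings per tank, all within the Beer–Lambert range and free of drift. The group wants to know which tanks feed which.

Inert dye at fixed flows and volumes mixes linearly, and the readout is linear too. With nonlinear couplings, partial directed coherence (PDC) can invent links throughout a network despite surrogate testing, and I would cross-check with a nonlinear measure. This rig is linear and randomly driven, so PDC suits it. I will fit a multivariate autoregressive model, choose its order by the Bayesian information criterion, and test each PDC link against 100 phase-randomised surrogates. Reports on these measures are mixed, so I will confirm that my script recovers a simulated rig.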